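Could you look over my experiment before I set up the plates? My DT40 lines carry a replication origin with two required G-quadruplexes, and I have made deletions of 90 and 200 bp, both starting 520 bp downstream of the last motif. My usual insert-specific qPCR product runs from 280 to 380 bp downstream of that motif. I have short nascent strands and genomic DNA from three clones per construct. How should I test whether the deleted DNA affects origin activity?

Your usual primer pair is the right one for all three constructs.

With a deletion series, I first check whether any DNA has gone from between the motifs and the amplicon. If it has, the amplicon samples a different part of the nascent strand peak, and a shortened origin can look stronger than it is. You would then need separate primers to keep the distance equal. Your product ends at 380 bp and your deletions begin at 520 bp, so both primer sites survive and the midpoint remains at 330 bp throughout. There is nothing to adjust.

I would proceed as follows.

1. Make a genomic DNA dilution series for each line. Use it to calibrate your insert pair, a pair at a strong endogenous origin and a background pair about 5 kb from the insert.
2. Run those three pairs on all nine nascent strand preparations, with technical replicates and no-template controls. Spread the constructs across plates so that no plate holds only one version.
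3. Read each quantity from its own standard curve. Using the same line's genomic DNA takes care of the copy number difference between the insert and the endogenous locus.
4. Express the insert and background quantities as percentages of the endogenous origin in that preparation. Check that the parental insert is well above background.
5. Plot each clone's value and compare each deletion with the parent. Treat clones, rather than wells, as your independent replicates.

If all three clones of a deletion move in the same direction by more than the scatter among clones, you have evidence that the removed DNA matters. Should the signal fall sharply, test a few other positions before concluding that initiation is lost, since it may have become more diffuse. Replication timing can help with that question, although it can also change while nascent strand signal is largely preserved.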